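In crawling *C. elegans*, total body bending sometimes stays nearly flat while the kind of bending changes. Around calcium peaks in the interneuron DVA, regular undulation briefly strengthens and turning weakens on average, with no clear change in total bending. During a gradual oxygen decline (21% to 4% over three minutes), undulation falls and turning rises, while the total changes only slightly. The usual measure, summed absolute angles along the body, can therefore miss a real response. The likely reason is that opposite changes in two motor patterns cancel, although DVA peaks might instead mark a phase of the bend that divides differently between the two measures. Either way, separating undulation from turning reveals changes that the total misses.

1. Describe each video frame as signed angles between body segments; 24 angles works. This requires a reliable body midline, which coiled postures may not provide.

2. Run principal component analysis on pooled wild-type postures to obtain the basic shapes, called eigenworms. Use the same eigenworms across the conditions or genotypes you compare directly. Fitting a separate set for each imaging line is workable.

3. Subtract each angle's mean over time, project onto the eigenworms, and restore the means after reconstruction. The posture rebuilt from the first two eigenworms is the undulation mode, and the remainder is the turning mode.

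4. In each frame, sum the absolute angles separately for undulation, turning and the original posture. The two mode amplitudes do not generally add up to total bending.

5. Keep to forward movement, excluding pauses as well as reversals when picking calcium peaks, since DVA activity also rises during both. Average all three amplitudes around the same peaks or over the stimulus. For calcium peaks, comparing windows of one to two seconds before and after works. Do this even when correlations over the whole recording are negligible, because those also miss the brief changes accompanying DVA peaks. Treat animals as the replicates.

This masking is known in food-deprived adults crawling forward, around DVA peaks and partly during gradual oxygen decline. It isn't established for other neurons, other stimuli, fed animals or swimming, so a flat total there remains inconclusive. Total bending is adequate for detecting changes in which both modes rise, as they do at baseline after loss of the neuropeptide gene *flp-1* or the AVK neurons. It also detects the response to an abrupt oxygen drop (21% to 10%), although it blends the opposing changes into a dip followed by a rise. By default, measure undulation and turning alongside the total, and do not conclude that bending is unaffected from the total alone.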